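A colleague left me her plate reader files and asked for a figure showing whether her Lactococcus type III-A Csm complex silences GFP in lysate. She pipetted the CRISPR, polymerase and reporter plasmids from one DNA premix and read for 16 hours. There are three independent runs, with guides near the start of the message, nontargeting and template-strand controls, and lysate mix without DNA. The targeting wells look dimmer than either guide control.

Is there anything about the setup that would make these files misleading? Csm can appear inactive when it has been expressed for hours before meeting the reporter, even though the same treatment improves repression by Cascade. Had she done that and seen nothing, I would ask for a repeat with all the DNA added together. Her plasmids came from a single premix, however, so the complex had no head start. Her guides also sit early in the message, so I need not worry about a late site hiding activity. I can analyze the data as they stand.

For each run, I will average the replicate endpoints and compute (targeting − blank)/(nontargeting − blank), taking the DNA-free mix as the blank. I will check that the template-strand guide comes out close to one, then compare conditions by Welch's t-test with the three runs as my replicates.

If the dimming holds up, the legend will say that the complex represses the reporter in lysate. Fluorescence cannot tell me whether RNA or DNA was cut, or what happens inside Lactococcus.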